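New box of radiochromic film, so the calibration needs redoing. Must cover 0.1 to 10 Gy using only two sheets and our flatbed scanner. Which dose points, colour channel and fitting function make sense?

Assuming EBT3 or EBT4, I'd use 0, 0.1, 0.2, 0.35, 0.6, 1, 2, 3.5, 5, 7.5, 10 and 12 Gy, with the red channel and a rational fit. The roughly geometric spacing supports the low end, and 12 Gy keeps your top dose off the edge of the curve.

An 8 by 10 inch sheet gives 48 pieces of 3 by 3 cm, enough for triplicates with spares. Mark their orientation as you cut. Use a few pieces of the second sheet for independent checks at 0.15, 1.5 and 8 Gy, and save the rest for reference strips. Irradiate at your experimental beam quality against a calibrated ion chamber, particularly for kilovoltage X-rays, where response depends on energy.

Scan each piece before exposure and 24 hours afterwards, in transmission mode as a 48-bit RGB TIFF at 72 dpi, with all corrections off. Do about five warm-up scans, keep the film centred and in the same orientation, and average the central square centimetre over three scans. A card template makes positioning repeatable.

Fit x = a + b/(D + c), where x is the exposed pixel value divided by the unexposed value, then recover dose as D = b/(x - a) - c. Weight by measurement uncertainty and inspect percentage dose residuals so that low-dose errors stay visible. If they show a trend, try D = A × netOD + B × netOD^n, with n usually between 2 and 3. Avoid high-order polynomials, which wander between points.

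Fit green too, since it can do as well or better near 10 Gy. If you have the software, triple-channel analysis is worthwhile for dose maps because it corrects for thickness variation.

Aim for checks within about 3% above 1 Gy, and expect nearer 5 to 10% at the bottom, which is where spare pieces are best spent.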